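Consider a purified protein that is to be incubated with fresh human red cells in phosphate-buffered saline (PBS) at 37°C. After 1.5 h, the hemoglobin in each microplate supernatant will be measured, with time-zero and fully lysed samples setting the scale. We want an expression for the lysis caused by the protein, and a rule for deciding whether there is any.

The first instinct is to subtract the PBS reading. Yet that reading can reportedly include noticeable lysis in this kind of assay, implicitly less when bovine serum albumin (BSA) is present, so background need not be constant.

Write the test reading approximately as T = A + B, where A is the protein's own lysis and B is the background in its presence. With P as the PBS reading, T − P = A − (P − B). If the protein lowers background, subtraction underestimates A, and T = P can conceal activity.

We therefore need B. Measure equimolar BSA, giving S, on the same plate. If P and S agree near time zero, either estimates B. If P exceeds S, assuming B = S could invent activity, since only albumin might protect. So repeat with triplicates of an unrelated inert protein at the test concentration. If it matches S, take A = T − S.

Otherwise, report both T − P and T − S. Call the protein hemolytic if T clearly exceeds both baselines, or if lysis rises with dose or falls specifically with a mutant or inhibitor.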